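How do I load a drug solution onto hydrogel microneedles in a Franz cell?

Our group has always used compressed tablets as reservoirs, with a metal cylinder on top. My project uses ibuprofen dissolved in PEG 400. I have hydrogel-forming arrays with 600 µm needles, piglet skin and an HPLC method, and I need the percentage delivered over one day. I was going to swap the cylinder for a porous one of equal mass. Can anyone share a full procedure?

The important change is to hold the array with a rigid open grid clamped into the cell. A porous cylinder admits liquid, but it sits loose and can let the needles back out. They need water from the skin and scarcely swell in PEG 400, so an array that lifts early delivers nothing. An adhesive foam border holds well, but covers some backing and may reduce permeation.

1. Prepare receiver fluid that maintains sink conditions. Choose the co-solvent level from measured solubility, with 5–30% as a guide.
2. Dermatome the skin to about 350 µm and attach it beneath a 0.5 mm steel spacer ring. The ring surrounds the array and gives it space to expand.
3. Rest the skin on dental wax and press the array in for 30 seconds. A flat syringe plunger helps if access is tight. Verify insertion, since denser arrays may penetrate less deeply.
4. Lay a rigid steel grid over the spacer and array. Start with a disc 28 mm across and 0.5 mm thick, with about 60 mm² open centrally. Either round holes or a cross pattern will do.
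5. Put the donor chamber on the grid and clamp the entire stack to the receiver before adding any formulation.
6. Pipette about 1 mL of ibuprofen solution over the grid and seal the donor.
7. Take your first sample by 15 minutes, as there may be almost no lag.
8. Run cells without needles to account for passage through the surrounding skin.
9. Inspect every cell afterwards. The needles should be swollen and embedded, and methylene blue should show the complete hole pattern. An imprint, unswollen needles and no delivery mean that retention failed.

These dimensions rest on limited laboratory work with one hydrogel, and failure rates are unknown. Try a few cells first to see whether the spacer suits your backing as it swells.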